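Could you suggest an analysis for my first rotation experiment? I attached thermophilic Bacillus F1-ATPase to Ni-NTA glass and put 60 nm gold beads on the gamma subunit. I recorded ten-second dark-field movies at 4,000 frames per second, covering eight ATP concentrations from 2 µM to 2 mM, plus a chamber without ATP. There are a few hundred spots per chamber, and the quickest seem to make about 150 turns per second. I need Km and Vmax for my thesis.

The decision that matters most is which spots count. Many real rotors look like blobs, and the obvious circles can be disproportionately slow. Using only circles can lower Vmax by something like a fifth without disturbing Km or fit quality. Angle tracking also reads low on blobs, where false center crossings erase turns. Let spectra handle both selection and speed.

1. Track all spots in all chambers. Exclude pairs, judged by brightness or orbit radius, and tracks that hop between beads.

2. Calculate the two-sided power spectrum of x + iy. Label the motor's direction F and the opposite direction R. Subtracting them cancels nonrotational noise on average.

3. Score each bead as sum(F − R)/sum(F + R), up to 2,000 Hz. Start at 10 Hz or 5% of the typical rate, whichever is lower. At 150 turns per second, that is 7.5 Hz.

4. For pausing beads, fit the angle with a robust piecewise trend and take the longest stretch above one-third of maximum speed.

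5. Fit a Gaussian to that stretch's F − R. Its center is the rotation rate.

6. Initially accept scores of at least 0.15 overall and 0.2 while spinning, with a Gaussian covering at least 80% of the difference area. No ring is required.

7. Plot score against apparent angular speed. Expect symmetry about zero without ATP and a single tail with it. Tighten thresholds until almost no control spots qualify, and apply them in reverse to estimate false positives.

8. Average accepted rates at each concentration and fit v = Vmax[ATP]/(Km + [ATP]).

The size of the bias is not well established across setups, so check yours. Take clean beads, with at most 2% of points inside one-third of the fitted radius. Comparing their angle and spectral speeds tests the estimator, while comparing their spectral speeds with the remaining rotors' tests selection.

Your frame rate is ample, but rotation must also be sustained and mostly unidirectional. Any later dwell analysis will need clean angle traces.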